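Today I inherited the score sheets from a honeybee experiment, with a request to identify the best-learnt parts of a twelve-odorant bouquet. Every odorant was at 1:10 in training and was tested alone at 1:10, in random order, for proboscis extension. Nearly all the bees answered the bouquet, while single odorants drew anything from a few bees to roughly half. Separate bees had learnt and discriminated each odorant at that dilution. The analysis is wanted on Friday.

My first question is whether these scores had room to differ. A yes/no measure conceals unequal learning when the test odours are so strong that even weakly learnt ones draw about as many responses as the blend. In that case I would ask for all the components to be retested about tenfold below the lowest training concentration.

Here, though, even the leading odorant sits far below the bouquet, and the rest are spread beneath it. Nothing is pressed against a ceiling, so I have no reason to request further dilutions. The test concentrations match, and the controls show that the bees can smell every odorant.

I will analyse the sheets as they stand. I will keep the bees that went on responding to the bouquet, list any exclusions, and run Cochran's Q. McNemar tests will then compare each odorant with the bouquet at 0.05/12, or about 0.0042. I will give the proportions in order, avoid making much of small gaps between neighbours, and note that the ranking belongs to this bouquet alone.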